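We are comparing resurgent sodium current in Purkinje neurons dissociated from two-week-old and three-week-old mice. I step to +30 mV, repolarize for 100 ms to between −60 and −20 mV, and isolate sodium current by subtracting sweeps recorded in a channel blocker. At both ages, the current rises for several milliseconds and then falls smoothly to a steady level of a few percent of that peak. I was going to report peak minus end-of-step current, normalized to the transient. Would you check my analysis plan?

Your plan suits these recordings. An end-of-step baseline misleads when a substantial current develops after the resurgent peak, because you then subtract something that was not there at the peak. Nav1.9 behaves that way, with a slow rise that is probably window current. Your traces instead fall smoothly to a tiny residual at both ages. The maximum therefore belongs to the resurgent hump, and subtracting the residual can change it by only a few percent.

Proceed as you intended.

1. In each blocker-subtracted sweep, find the largest inward current after any brief tail.
2. Average the last 5–10 ms of the repolarization and subtract that from the peak.
3. Divide by the cell's peak transient current, recorded with the same test pulse in both groups, and multiply by 100.
4. Plot the percentage against voltage for each age.

Keep the cursor positions, temperature and series resistance criteria the same throughout. When you test the age difference, account for neurons that came from the same mouse.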